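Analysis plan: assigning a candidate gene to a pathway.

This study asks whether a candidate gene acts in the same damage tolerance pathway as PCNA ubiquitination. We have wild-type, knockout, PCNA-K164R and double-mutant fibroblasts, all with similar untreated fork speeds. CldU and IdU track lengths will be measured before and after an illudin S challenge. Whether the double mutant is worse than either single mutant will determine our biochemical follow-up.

Illudin S goes on affecting replication more strongly for hours after washout, probably because activation precedes adduct formation. Immediate labeling could therefore make all four genotypes look alike and falsely suggest that the mutations do not add up.

Samples will receive 25 µM CldU for 30 minutes, a wash, 50 ng/ml drug for one hour, another wash, **three hours without drug or label**, and 250 µM IdU for 30 minutes before cold harvest.

The endpoint will be median IdU length divided by median CldU length in each sample. Tracks will be measured unpaired, since allowing the defect to develop takes priority over following individual forks.

We will interpret the double mutant only if time-matched vehicle ratios are near one for all genotypes and treated PCNA-K164R falls clearly below wild type. If both single mutants are defective, no further reduction in the double will count as consistent with a shared pathway.

Because three hours is not an established optimum, a pilot of zero, one and three hours will confirm the shortest interval that clearly resolves those controls.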